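A step that gets rid of rubbish can get rid of the target too. Two things I've read make the point.

Magnetic particles can capture fluorinated pollutants from milk extracts. Washing them with acetone to remove fat can also release the pollutants, probably because retention is partly hydrophobic, so the fraction collected afterwards reads falsely low.

In worms homogenized without detergent, a gentle debris spin brings down membranes with their proteins. A protein that pellets more in a mutant then seems scarcer, although it has merely moved. Both losses sit in a fraction normally thrown out.

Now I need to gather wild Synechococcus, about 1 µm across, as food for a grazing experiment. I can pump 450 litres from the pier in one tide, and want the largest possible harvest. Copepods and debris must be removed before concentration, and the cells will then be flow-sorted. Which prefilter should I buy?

My throwaway fraction is whatever the prefilter keeps. Like the wash and the pellet, it could contain my target, probably caught among cartridge fibres, leaving the grazers short of food.

Twenty times the cell diameter sounds generous, but 20 µm cartridges, even pleated, can deliver only 55–65%. I'll buy 35 µm pleated polypropylene, which on thin evidence equals a 5 µm track-etched membrane. Since I can't easily retrieve trapped cells, I'll count diluted culture into and out of the rig with each filter. If recoveries agree, I'll confirm with 450 litres of pier water before ordering more.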